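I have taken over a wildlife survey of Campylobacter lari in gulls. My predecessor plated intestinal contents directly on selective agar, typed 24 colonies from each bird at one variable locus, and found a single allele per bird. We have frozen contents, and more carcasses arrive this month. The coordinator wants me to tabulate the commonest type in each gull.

I should deeply sequence that locus from the gut contents and from all growth on each new plate, including confluent zones. Direct reads will estimate abundance, and sweeps will show culturability.

Matching picks cannot establish the commonest type or cap the others. In chickens, even unenriched picks often miss abundant types growing beside them, and may all represent a minority of around a fifth. More picks preserve that bias. I do not know whether gulls behave likewise, so I will compare picks with reads, checking my primers on a known mixture.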